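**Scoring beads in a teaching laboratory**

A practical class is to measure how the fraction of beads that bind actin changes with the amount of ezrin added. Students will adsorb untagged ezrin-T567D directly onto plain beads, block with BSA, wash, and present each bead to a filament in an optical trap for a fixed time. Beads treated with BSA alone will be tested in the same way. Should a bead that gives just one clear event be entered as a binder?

Adsorption is the intended attachment here, so there is no covalent anchoring to overestimate. That error arises when binding is taken as proof of chemical coupling: blocked, BSA-coated silica exposed to HaloTag ezrin can bind actin once even without the coupling ligand. Such experiments need ligand-free beads incubated with the full fusion. This class has no ligand to omit and asks only whether beads bind, however the protein is held. Students should enter every bead with a clear event and compare that fraction with the BSA-only background.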